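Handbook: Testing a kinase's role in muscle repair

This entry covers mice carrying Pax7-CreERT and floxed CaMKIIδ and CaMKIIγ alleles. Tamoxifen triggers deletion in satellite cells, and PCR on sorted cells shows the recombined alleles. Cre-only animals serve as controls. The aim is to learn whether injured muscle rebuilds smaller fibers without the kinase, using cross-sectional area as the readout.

Treat all genotypes identically.

1. Give tamoxifen for six consecutive days, then weekly until week 8. Waiting alone is unreliable, because preliminary evidence suggests CaMKII survives three months in resting satellite cells, masking defects.
2. Injure at week 8 and allow eight weeks of regeneration, so division dilutes the protein and knockout nuclei rebuild the fibers.
3. Blot myoblasts from a separate cohort's regenerated muscle against controls, because PCR cannot show protein loss.
4. Once loss is confirmed, reinjure the same muscle. Measure fibers 14 days later, since this repair began depleted.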